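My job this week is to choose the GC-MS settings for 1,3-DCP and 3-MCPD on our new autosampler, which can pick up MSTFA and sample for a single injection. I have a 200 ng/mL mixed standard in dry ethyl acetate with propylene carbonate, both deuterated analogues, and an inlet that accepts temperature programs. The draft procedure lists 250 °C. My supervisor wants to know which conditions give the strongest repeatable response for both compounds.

Ordinarily I would compare 200, 225 and 250 °C and take the winner, but that whole range is likely too hot. With a boiling point near 130 °C, MSTFA probably gets flushed out while the alcohols are still reacting. I need to look below that temperature, without going so low that reaction and transfer become erratic.

First, I will install a deactivated retention gap, with the propylene carbonate serving as keeper. My baseline will be a 100 °C inlet, a 60 °C oven, helium at 1.5 mL/min and 60 seconds splitless. Each injection will hold 1 µL of MSTFA, then 0.2 µL of air, then 1 µL of standard.

Second, I will fully derivatize some standard with an equal volume of MSTFA for 60 minutes at 70 °C in an unpierced vial. One microliter of that contains half as much analyte, so apparent yield = co-injection area / (2 × reference area). Dividing by the deuterated peaks would erase the temperature effect.

Third, I will run quadruplicates at 50, 75, 100, 125, 150, 200 and 250 °C. The weaker compound's yield and precision will settle the choice. I anticipate a peak around 100 °C with yields somewhat under half, but other groups' findings are inconsistent, so I have to check on our liner.

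Fourth, I will test a 60 °C start rising at 2 °C/s to 250 °C. That takes 95 seconds, which fits within 120 seconds splitless. I am hoping for roughly half yield from 3-MCPD and considerably more from 1,3-DCP.

Finally, the procedure will require deuterated analogues before extraction, matching injections for calibrators, matrix spikes at the reporting limit and blanks after high standards to reveal buildup. That allows accurate results despite partial conversion. Anyone needing full conversion should use vials at about 70 °C for 45 minutes or longer.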